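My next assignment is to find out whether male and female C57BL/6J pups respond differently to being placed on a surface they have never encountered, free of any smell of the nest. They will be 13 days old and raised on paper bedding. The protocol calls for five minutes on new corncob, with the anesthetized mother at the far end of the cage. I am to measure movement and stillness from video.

I expect a lot of still pups, since experience with this age and strain is that most freeze on entirely clean bedding. If I were trying to measure attachment through approach, that would get in my way, and I would mix soiled home bedding into the corncob.

But my question is how they respond to a strange surface without nest smell. Freezing is one of the responses I am here to record. Adding home bedding would take away the very condition I was asked to test.

So I need to keep the floor reliably clean. I'll wash and dry the cage between pups, lay new corncob, and avoid carrying nest material over on my gloves. I'll hold lighting, handling and the mother's position constant, keep her and the waiting pups warm, and intermix the sexes. Pups that never move will stay in the analysis, which will account for litter.

I won't claim to know why they freeze. I'll run the protocol as written and compare the sexes on time spent immobile.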